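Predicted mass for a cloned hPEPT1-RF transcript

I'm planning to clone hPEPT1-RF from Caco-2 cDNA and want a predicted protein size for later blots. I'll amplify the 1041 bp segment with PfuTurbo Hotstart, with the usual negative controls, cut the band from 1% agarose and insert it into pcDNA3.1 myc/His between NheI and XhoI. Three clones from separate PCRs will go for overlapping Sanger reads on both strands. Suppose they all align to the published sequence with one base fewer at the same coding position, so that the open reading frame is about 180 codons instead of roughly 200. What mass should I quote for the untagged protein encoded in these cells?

At roughly 110 Da per residue, 180 codons give a protein of about 20 kDa, compared with about 22 kDa for the published reading frame. That would be wrong if the missing base were an artefact of amplification, cloning or sequencing. However, Pfu proofreads, and such rare errors are very unlikely to strike the same position in three separate PCRs. Reverse transcription errors would likewise be scattered among many template molecules, and reads on both strands guard against a miscall. The shorter frame can therefore be taken as the real sequence in your Caco-2 cells. Quote a predicted mass of about 20 kDa for the untagged protein.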